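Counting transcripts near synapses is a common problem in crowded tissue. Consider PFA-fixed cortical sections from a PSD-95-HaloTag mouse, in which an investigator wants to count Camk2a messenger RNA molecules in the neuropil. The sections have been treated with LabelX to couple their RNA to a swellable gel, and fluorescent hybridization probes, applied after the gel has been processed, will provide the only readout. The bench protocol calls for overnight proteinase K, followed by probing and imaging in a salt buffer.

Carry out the digestion as written. Softening is a concern when the measured dye depends on a protein to hold it in the gel, since proteolysis or denaturation may release both. HaloTag ligand measurements are such a case. For those, lightly anchored sections can be expanded twofold in water without softening, using a high-acrylamide, low-acrylate gel, though laboratories disagree on how well intact tissue tolerates water and a test section is advisable.

In this example, the tag contributes nothing to the measurement. The RNA has its own links to the polymer, and the fluorophores arrive after digestion. Removing protein improves probe access and helps the gel swell evenly.

The investigator should therefore digest under RNase-free conditions, wash out the enzyme, hybridize the probes and rinse away those left unbound. The specified imaging buffer should also be retained, because salt stabilizes the hybrids. After one gel has been checked for distortion, spots are counted, and the imaged volume is divided by the cube of the measured expansion factor to express their density in original tissue units.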